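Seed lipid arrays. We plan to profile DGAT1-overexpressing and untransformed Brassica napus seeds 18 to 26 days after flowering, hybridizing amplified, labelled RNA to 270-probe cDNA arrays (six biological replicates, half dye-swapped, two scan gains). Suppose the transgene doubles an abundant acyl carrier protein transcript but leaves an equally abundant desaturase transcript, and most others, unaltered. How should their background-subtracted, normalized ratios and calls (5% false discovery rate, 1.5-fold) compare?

The acyl carrier protein probe should give a transgenic-to-control ratio near 2 (log2 ratio near 1) and be called increased, while the desaturase should sit near 1 (log2 ratio near 0) and receive no call. Because most transcripts are unaltered, normalization has a stable baseline.

An unchanged call would be uninformative if the probe gave no signal above background, since a real response could then pass unseen. That is chiefly a problem for rare transcripts. Both of these are abundant, in seeds actively making oil, and long cDNA probes should detect them easily. Only an outright spotting failure would silence one, and that would be obvious in the raw intensities. Bright spots are also accommodated by the lower scan gain.

The expected contrast therefore holds. Even with some compression of the array ratio, a doubling measured in six dye-balanced replicates should clear both the 1.5-fold and false discovery thresholds. Acyl carrier protein should score as upregulated, and the desaturase as well detected and unchanged.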